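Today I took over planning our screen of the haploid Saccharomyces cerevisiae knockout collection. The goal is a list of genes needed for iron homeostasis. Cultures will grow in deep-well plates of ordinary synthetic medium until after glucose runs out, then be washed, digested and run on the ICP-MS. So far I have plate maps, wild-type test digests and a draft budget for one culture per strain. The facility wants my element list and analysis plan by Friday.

My most important decision is to put molybdenum on that list. Losing high-affinity iron uptake can raise Mo by roughly a fifth to twofold while leaving iron, copper, cobalt, manganese and zinc apparently normal. Searching only for low iron or compensating metals could miss even FET3. However, the Mo-only profile has a slim evidence base, and Fe or Cu can drop under other conditions, so I will select on those too.

1. I will check that our medium supplies enough molybdate to quantify in cells. Then I will pilot fet3Δ, ftr1Δ, ctr1Δ and iron-limited wild type with our exact harvest and washes, examining Mo, Fe and Cu. If Mo does not rise, I cannot rely on it.

2. I will request Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, plus Co and Cd if we supply them. The budget needs four cultures per strain, because single cultures may lose about half the hits.

3. I will normalize for biomass and plate, then take Z = (strain value − reference median) / robust standard deviation. Any one of Mo ≥ 3.5, Fe ≤ −3.5 or Cu ≤ −3.5 qualifies. I will tune these thresholds by control recovery and false discovery rate, expecting a few dozen Mo hits.

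4. I will sort those provisionally. Mo alone, or with low Fe or Cu, points first to iron uptake, iron handling or copper supply. Accompanying low K and Mn suggest mitochondrial dysfunction, my main alternative. Low Mg, P and Co suggest the vacuolar ATPase.

5. Before considering molybdate or sulfate transporters, I will assay growth under iron chelation, iron-regulon induction, and restoration of growth and Mo by iron or copper. I will also test glycerol growth with and without supplements and log spent-medium pH.

The result will be a candidate list. Some mitochondrial and transcription mutants also raise Mo alone, and many iron genes will leave it untouched.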